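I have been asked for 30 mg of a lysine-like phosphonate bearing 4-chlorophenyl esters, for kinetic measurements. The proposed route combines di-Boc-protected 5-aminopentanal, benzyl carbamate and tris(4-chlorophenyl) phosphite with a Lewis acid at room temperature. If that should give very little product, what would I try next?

I notice that the route relies on acid-cleavable protection surviving an acidic catalyst. Where those requirements conflict, more catalyst or more time may simply destroy more substrate.

My aldehyde would cyclise if it lost one Boc. That possibly explains why it gives 5% or less in this type of condensation. I suspect the same with my phosphite, and could waste weeks blaming the chlorine substituents.

Since double Boc does not rescue this aldehyde, I would switch to 5-azidopentanal, kept free of inorganic azide, shielded and never distilled. Its usual 60–70% is only an extrapolation for chlorophenyl esters. Conditions depend on the phosphite, so I would screen small batches, starting with copper triflate in THF and boron trifluoride etherate in acetonitrile. I would then reduce the best batch with polymer-supported triphenylphosphine in wet THF for about 72 hours, checking that both esters remain.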